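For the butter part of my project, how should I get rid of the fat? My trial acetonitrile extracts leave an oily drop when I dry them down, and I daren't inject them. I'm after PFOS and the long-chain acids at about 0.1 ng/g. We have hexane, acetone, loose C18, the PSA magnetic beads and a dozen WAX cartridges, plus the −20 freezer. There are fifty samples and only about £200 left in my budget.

Freeze the fat out, then clean up with your loose C18, which should cost you little beyond tubes and solvent.

1. Weigh 2 g of butter into a polypropylene tube, add labelled standards and melt at 40 °C.
2. Add 1 mL of water and shake with two 5 mL portions of acetonitrile, centrifuging each time and pooling the extracts.
3. Leave overnight at −20 °C, spin briefly while cold and decant at once. Handle a few tubes at a time, because fat redissolves as it warms.
4. Shake with 300 mg of C18 for a minute and centrifuge.
5. Evaporate just to dryness and redissolve in 250 µL of methanol. At full recovery, 0.1 ng/g gives 0.8 ng/mL.

Try a reagent blank, an unspiked butter and duplicate spikes at 0.1 and 1 ng/g first, watching the longest acids. If oil remains, wash the extract after step 3 with two 3 mL portions of acetonitrile-saturated hexane, discarding the upper layer. Keep it unacidified so the acids stay in the acetonitrile.

Skip acetone, which dissolves more fat, and the PSA beads. The beads can bind long-chain PFAS from water, but acetone alone can release them, so washing the fat off loaded beads may take your analytes with it. Save the WAX cartridges, which do hold them through an organic wash, for stubborn samples: dilute the extract tenfold with water, load, wash with methanol and elute with 1% ammonium hydroxide in methanol.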